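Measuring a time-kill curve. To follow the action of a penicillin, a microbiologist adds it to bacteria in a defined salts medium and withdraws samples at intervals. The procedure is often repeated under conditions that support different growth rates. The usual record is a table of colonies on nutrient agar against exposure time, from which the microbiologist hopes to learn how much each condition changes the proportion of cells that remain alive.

Whether an injured cell counts as alive depends on where it is asked to recover. Transfer from minimal medium to rich agar can undercount survivors of rapid growth by around fiftyfold, yet leave counts from slow cultures almost unchanged. Much of the gap between two curves may thus arise after sampling.

The remedy is a most probable number (MPN) count in the medium used for treatment. Wash away the antibiotic, resuspend to the starting volume, and prepare three or more tenfold series in that medium, extending to wells that remain sterile. Incubate at the growth temperature, guarding against evaporation, until the number of turbid wells stops rising. This takes about six days at a five-hour doubling time. Convert the pattern with an MPN table and divide by the MPN at time zero. Triplicate wells give only about fivefold precision, so small differences require more wells and independent cultures.

Plate in parallel for every condition. The counts should agree before treatment, and a later excess in liquid reveals survivors that agar missed. The fiftyfold figure comes from one strain and drug and cannot serve as a correction factor. If only plates are available, report colony-forming recovery and state that the difference in killing may be much smaller.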